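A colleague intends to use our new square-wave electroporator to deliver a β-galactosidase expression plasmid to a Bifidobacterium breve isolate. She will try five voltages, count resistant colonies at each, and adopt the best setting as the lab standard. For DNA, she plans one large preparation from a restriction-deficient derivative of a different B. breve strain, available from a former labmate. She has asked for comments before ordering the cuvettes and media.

Compare plasmid sources in this isolate before making the large preparation. DNA from another strain of the same species can transform worse than unmethylated DNA. This is known in B. longum DSM 20219 given plasmid from a restriction-deficient NCIMB 8809 derivative. Nobody knows how widespread it is, so she should not count on even partial protection from her B. breve donor. Changing the waveform does nothing to the DNA, and a poor source could make all five voltages look bad.

A restriction-deficient derivative of the isolate itself would be the host to use. As she has none, I suggest this order.

1. Make small preparations of the same plasmid from dam⁻ dcm⁻ E. coli, ordinary E. coli and the borrowed strain. The unmethylated one is the starting choice, although its advantage over ordinary E. coli is unproven. Check all three on a gel and equalize the amounts.

2. Prepare one batch of cells. One option is anaerobic growth at 37°C in MRS with cysteine and 0.2 M sucrose to an OD600 of 0.3–0.4, followed by chilling, two washes in cold 10% glycerol and 75-fold concentration.

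3. Use the unmethylated plasmid to find a provisional pulse that does not arc and leaves plenty of viable cells.

4. At that setting, electroporate 100 µL of cells with 0.5 µg from each source in triplicate, after 15 minutes on ice. Include a no-DNA cuvette.

5. Recover anaerobically in 0.9 mL of broth for 2.5 hours at 37°C, select and count.

6. If every source is poor, try a small plasmid with the same replicon and marker before building a donor from the isolate. Success confirms the pulse, selection and replicon, while failure does not rule out restriction.

7. Otherwise, scale up the clear winner, or the easiest source if they tie, and run the five voltages with that DNA.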